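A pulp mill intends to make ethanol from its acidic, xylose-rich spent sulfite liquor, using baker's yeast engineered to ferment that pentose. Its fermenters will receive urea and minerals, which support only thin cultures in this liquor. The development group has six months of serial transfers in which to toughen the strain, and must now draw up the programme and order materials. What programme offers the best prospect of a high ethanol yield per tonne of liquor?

Order yeast extract, use it at 10 g/L in several parallel lines, and transfer at an OD600 of at least about 20 while gradually strengthening the liquor. Some lines so treated go on to consume xylose with only urea and minerals. Lines evolved on the mill's own recipe gain tolerance but can leave almost all that sugar, forfeiting its ethanol, even if given extract later.

Reserve the final weeks for screening every line's isolates in 80% liquor with the mill's nutrients. Advance the isolate with the best measured xylose consumption in that liquor at mill pH.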